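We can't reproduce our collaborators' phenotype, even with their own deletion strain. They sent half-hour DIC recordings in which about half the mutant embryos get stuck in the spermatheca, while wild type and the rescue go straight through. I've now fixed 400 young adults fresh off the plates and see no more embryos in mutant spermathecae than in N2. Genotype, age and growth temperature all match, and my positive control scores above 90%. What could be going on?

My best bet is that you're both right, and the mutant only traps under imaging conditions. Their worms ovulated while immobilized under a coverslip, whereas yours ovulated while crawling on a plate. If half the embryos stalled for long on plates, you'd have seen it in 400 animals, and your positive control shows that you can detect trapping, so counting more is unlikely to help.

I'd consider these causes, in order:

1. Immobilization exposes a weakness in the mutant. Body wall contractions may help a crawling worm push embryos out of a weak spermatheca, though that mechanism is unproven. Anesthetic, compression, time off food or a warm stage could also stall a marginal spermatheca while wild type and the rescue cope. Get their exact protocol, including pad percentage, drug or beads, sealing and time before recording, and use it to film about ten first ovulations per strain. Then change one thing at a time, starting with the immobilization method.
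2. Your culture conditions differ. Bacterial strain, plate recipe or recent starvation could modify the phenotype. Grow the worms on their plates and food, well fed for two or three generations.
3. The delay is brief, or the embryos slip out during collection. A positive control that traps permanently wouldn't reveal either problem. Check whether stuck embryos eventually exit in their recordings, and try fixing immediately without washes.

The quickest test is to split one batch of mutants and N2. Fix half straight from the plate, mount the rest exactly as they do for 30 minutes, and score occupancy blind in about 30 animals per group. Ask your collaborators to fix some straight from their plates that same week. Trapping only after mounting points to the first cause, while trapping in their fixed animals but not yours points to culture or collection.

If neither comparison settles it, film freely moving animals on food with a fluorescent spermathecal marker, and swap slides and movies for blind scoring. Brood counts and misshapen eggs also give useful evidence of trouble on plates.

Should the mount prove responsible, the rescue still ties the defect to the gene. Report it as a transit defect under immobilization, with both results.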